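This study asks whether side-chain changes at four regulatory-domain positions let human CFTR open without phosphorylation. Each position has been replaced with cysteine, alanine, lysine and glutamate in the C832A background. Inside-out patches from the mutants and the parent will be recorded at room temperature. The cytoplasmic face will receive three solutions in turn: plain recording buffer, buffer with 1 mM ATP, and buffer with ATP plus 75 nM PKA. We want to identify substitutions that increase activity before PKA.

A current recorded from a mutant reflects everything a treatment does to the channel, including its effects on the background construct. For C832A, that matters when methanethiosulfonate reagents reach the cytoplasmic side. MTSET lifts the parent's current two- to threefold regardless of PKA, and 50 µM MTSES causes deep, irreversible inhibition. A persistent tripling then reveals nothing about an introduced cysteine, while responsive sites climb around ten- to twentyfold. These effects are thinly documented and reports are mixed, so anyone using those reagents should test them on their own parent construct.

Our patches receive only buffer, ATP and PKA, and every side-chain change is genetically encoded. There is no reagent effect to account for, and the ordinary comparison of mutant with parent applies.

1. We will measure leak in ATP-free buffer once channel activity has ceased, and subtract it from later currents.
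2. We will record in ATP for at least three minutes and average the steady portion.
3. We will add PKA and average the plateau, excluding patches with unstable seals by criteria fixed beforehand.
4. For each patch, we will calculate I(ATP)/I(ATP plus PKA). This ratio removes differences in channel number.
5. Treating patches as replicates, we will compare each mutant with C832A, adjust for multiple comparisons, and report estimates with confidence intervals.

A ratio significantly above the parent's will be read as increased PKA-independent activity relative to the phosphorylated level. No further correction is needed.

Activity in an alanine mutant will suggest that the native side chain helps keep the channel closed. A quiet cysteine mutant will not establish that a position is dispensable, because cysteine can preserve inhibition that alanine disrupts. Lysine and glutamate results will be interpreted alongside alanine, since either substitution changes size and shape and may act independently of charge.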